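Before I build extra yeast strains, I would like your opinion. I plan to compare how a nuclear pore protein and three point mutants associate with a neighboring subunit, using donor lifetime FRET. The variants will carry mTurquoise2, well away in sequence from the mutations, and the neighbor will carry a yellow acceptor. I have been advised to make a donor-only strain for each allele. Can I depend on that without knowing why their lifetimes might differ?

Make the donor-only strain for each allele, using exactly the donor construct that goes into its two-color strain. This corrects a baseline difference between constructs regardless of its origin, because you measure each unquenched lifetime directly.

Without those strains, any such difference gets counted as a change in FRET. A mutant fusion that behaves normally in the cell can be offset from wild type by as much as the quenching you are looking for. A reference that is too short makes association look weaker or absent, and one that is too long makes it look stronger. Such an offset occurs with a GFP-tagged mammalian receptor. Your tag and organism may or may not show one, and the new strains will tell you.

Image each pair in the same session, with matching settings and nuclear-rim regions, and include about ten donor-only cells per allele. From amplitude-weighted lifetimes, work out E = 1 − τDA/τD, with τDA from the two-color strain and τD from its donor-only counterpart. Then compare alleles by E. Go ahead and build all four pairs.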